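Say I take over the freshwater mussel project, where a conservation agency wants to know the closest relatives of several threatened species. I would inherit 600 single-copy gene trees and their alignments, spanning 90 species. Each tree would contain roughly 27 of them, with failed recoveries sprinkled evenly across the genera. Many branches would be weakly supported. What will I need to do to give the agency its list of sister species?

First I need the share of species absent from each gene, which is 1 − 27/90, or 70%. The gaps are scattered, so the guidance for random absences applies.

That puts me in an awkward interval. Under simulation, hybrid weighted ASTRAL is more accurate than unweighted ASTRAL-III from 20% to 60% missing, but less accurate at 80%. Just where they trade places hasn't been pinned down, so I shouldn't run only the weighted program out of habit. I'll run both. At roughly 80% or above, I'd move to Asteroid and unweighted ASTER alongside ASTRAL-III.

I need two sets of inputs. For one, I'll keep weak branches, compute aBayes supports in IQ-TREE, and run:

`astral-hybrid -x 1 -n 0.333 -i genes.tre -o species.tre`

That command rescales the supports for me. The other set stays untouched for ASTRAL-III, since annotation resolves polytomies and can create false branches.

Then I'll look up each threatened mussel in both results. The agency gets the sister relationships they share, with any conflicting placements clearly marked as uncertain.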